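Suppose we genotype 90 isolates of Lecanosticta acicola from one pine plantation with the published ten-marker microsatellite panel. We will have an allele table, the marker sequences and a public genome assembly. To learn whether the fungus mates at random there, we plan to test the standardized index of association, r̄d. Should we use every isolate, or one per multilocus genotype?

Either choice, applied hastily, could falsely suggest clonality.

For each isolate pair, let dⱼ be 1 if marker j differs, and otherwise 0. Summing over marker pairs,

r̄d = Σcov(dⱼ, dₖ) / Σ√(var(dⱼ)·var(dₖ)).

Random mating shuffles unlinked loci, leaving covariances near zero. Overlapping markers are inherited together, so they probably enlarge the numerator, by an unknown amount. In one assembly, MD11 lies within MD1 and MD6 overlaps MD10.

Therefore, map your markers with blastn and first try keeping one per overlapping group. Redefine genotypes, retain one isolate of each, and test with 999 permutations. If the full panel disagrees, use the pruned result, noting possible lost power.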